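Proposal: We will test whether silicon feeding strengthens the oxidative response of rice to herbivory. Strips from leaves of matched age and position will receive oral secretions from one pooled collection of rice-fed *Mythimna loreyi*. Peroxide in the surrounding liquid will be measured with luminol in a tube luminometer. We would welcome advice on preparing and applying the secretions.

Review: Variation among larvae is the obvious objection, but a single pool gives every plant the same material. My concern is that the treatment is an unrefined mixture that will still be present during measurement. Whatever travels with a useful ingredient can depress a sensitive readout, and pure standards give no warning. In testing newborn stool for alcohol markers, a cleanup that works well on standards releases interfering material from real specimens, so it must be judged on spiked stool.

Here the useful ingredient is the elicitor, and the rest of the regurgitant reaches the luminol with it. Both silicon treatments could look unresponsive, concealing any benefit.

Crude secretions from this insect do suppress the light, even at 1:500, and can erase the leaf-strip signal. Heat is an unlikely cure, and dilution sacrifices elicitor. Please specify dialysis at a 3.5 kDa cut-off, for example overnight against several changes of cold water. Apply the retained fraction at 1:100, corrected for swelling, and sample at zero, one, three and five hours alongside water-treated strips.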